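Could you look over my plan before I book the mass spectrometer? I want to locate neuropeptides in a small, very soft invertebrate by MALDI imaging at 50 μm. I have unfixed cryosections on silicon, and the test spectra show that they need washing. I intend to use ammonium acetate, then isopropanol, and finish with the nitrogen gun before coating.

Replace the nitrogen step with critical point drying. Evaporation can crack fragile sections enough to distort 50 μm maps, probably through capillary forces that also act in a desiccator. Above all, keep the sections wet until they are submerged in isopropanol inside the dryer. Exchange the alcohol completely for liquid CO₂, hold above 1200 psi and 31 °C for 4 min, and depressurize slowly while warm. No liquid surface then retreats through the tissue. Evidence is limited to qualitative planarian observations, so first compare cracking, peptide intensity and localization on adjacent sections dried each way.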